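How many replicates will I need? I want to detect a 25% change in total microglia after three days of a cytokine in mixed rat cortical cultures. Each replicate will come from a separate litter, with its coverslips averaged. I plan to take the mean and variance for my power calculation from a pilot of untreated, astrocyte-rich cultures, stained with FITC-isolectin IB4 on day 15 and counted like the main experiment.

Best answer: Most people would warn you about treating coverslips as independent, but averaging within litters takes care of that.

Look instead at the assumption that one marker reports the whole population under every condition. If detectability shifts with condition, you measure a blend of number and state, and replication only makes that blend more precise. People blotting mouse B-cell vesicles face something similar. Which surface markers they can detect depends on the culture stimulus, for reasons nobody knows, so a blank lane needn't mean no vesicles.

Your untreated pilot will probably give too low a mean, and its variance will partly reflect how activated each culture is. Activating treatments can raise round-cell counts roughly two- to fourfold, so a change of shape could swamp your 25% and pass for growth.

Fix the count before choosing a sample size. In these cultures, IB4 can stain only the round, activated microglia brightly, with ramified cells sinking into the astrocyte background. Run the pilot with Iba1 (from 1:800, overnight at 4°C) or CD11b, titrated until thin processes are visible. Count every positive cell with a nucleus in at least ten random fields per culture, and calculate replicates from the variation in those totals between litters. Keep IB4 as a second channel for the round fraction.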